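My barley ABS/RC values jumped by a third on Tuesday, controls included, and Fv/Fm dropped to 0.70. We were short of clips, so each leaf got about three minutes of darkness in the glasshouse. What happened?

Most likely, three minutes of darkness was too short. Lingering non-photochemical quenching lowers Fm, depressing Fv/Fm, and incomplete adaptation distorts the early rise used to calculate ABS/RC. The controls shifting too fits this.

1. Compare 3 and 30 minutes of darkness on neighbouring patches of six control leaves, in similar light to Tuesday's. Recovery to about 0.80 to 0.83 points to timing.
2. If both stay low, measure before dawn. Recovery overnight suggests daytime photoinhibition, so check Tuesday's light and temperature records.
3. If predawn values are low too, test a healthy plant from elsewhere to separate lasting stress from leaking clips or changed settings.

Repeat Tuesday's measurements, as they can't be reliably corrected. With few clips, work in a darkened room after giving the plants 30 minutes there.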